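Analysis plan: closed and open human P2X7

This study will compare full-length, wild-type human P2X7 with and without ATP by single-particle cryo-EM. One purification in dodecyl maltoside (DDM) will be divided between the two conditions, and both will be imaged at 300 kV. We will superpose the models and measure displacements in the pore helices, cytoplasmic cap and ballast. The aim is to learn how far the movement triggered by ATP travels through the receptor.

**Sample.** Membranes will be solubilized in 40 mM DDM with about 17 mM cholesteryl hemisuccinate (CHS) Tris salt, in place of the 8 mM used for mouse. All subsequent buffers will follow the mouse procedure.

**Rationale.** In contrast to the mouse and rat proteins, human P2X7 from low-CHS preparations can have a poorly visible cytoplasmic domain in an otherwise good reconstruction. An unmodified rodent protocol could thus leave two of our three measurements unavailable. The chosen extraction gives maps containing the domain in both states. We adopt it on that basis, without claiming that the concentration is optimal.

**Processing.** Each dataset will undergo 3D classification focused on the cytoplasmic region. Weak density will prompt a gel to look for proteolysis. A class lacking the domain will not be taken as evidence that ATP releases it, because human particles can divide this way without any accompanying change in the pore.

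**Comparison.** We will refine the classes showing the cap, C-cys anchor and ballast, and calculate all displacements from models built into those maps.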